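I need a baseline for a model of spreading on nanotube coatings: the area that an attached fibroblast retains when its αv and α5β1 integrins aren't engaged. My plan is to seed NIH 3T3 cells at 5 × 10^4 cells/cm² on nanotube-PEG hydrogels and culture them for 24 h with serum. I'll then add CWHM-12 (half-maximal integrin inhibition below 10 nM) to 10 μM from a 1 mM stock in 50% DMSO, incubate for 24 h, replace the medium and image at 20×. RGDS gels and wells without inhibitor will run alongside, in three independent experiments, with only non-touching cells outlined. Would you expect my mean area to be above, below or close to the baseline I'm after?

The medium change will remove cells that the inhibitor has detached, so you will measure only those that held on. That would bias an average meant to describe every seeded cell, but your baseline concerns attached cells, so these are the ones you want. At over a thousand times its half-maximal concentration, CWHM-12 should block the targeted integrins almost completely, even allowing for serum binding, and 24 h is ample for retraction. The final 0.5% DMSO should barely affect area.

I would expect your mean to be close to the baseline, with the remaining cells smaller and rounder than those in untreated wells.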